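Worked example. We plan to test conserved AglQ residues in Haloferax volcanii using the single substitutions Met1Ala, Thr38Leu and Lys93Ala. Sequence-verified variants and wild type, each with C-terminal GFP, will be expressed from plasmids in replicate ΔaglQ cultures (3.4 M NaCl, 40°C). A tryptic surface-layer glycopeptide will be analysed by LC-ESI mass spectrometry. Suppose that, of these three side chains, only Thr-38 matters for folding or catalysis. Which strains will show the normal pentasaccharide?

Only the wild-type and Lys93Ala strains should show the normal pentasaccharide. Thr38Leu and Met1Ala should both resemble ΔaglQ, with a truncated glycan on the peptide.

Lys-93 is dispensable by assumption, so that variant complements the deletion. Thr38Leu loses a side chain needed for folding or catalysis, so it fails.

Could a variant also fail simply because too little AglQ is made? For Met1Ala, that is the expected outcome. Met-1 is encoded by the start codon, and an alanine codon will not initiate translation. With GFP at the C-terminus, there is no upstream tag to supply another start. Unless a nearby in-frame start yields a functional protein, the cells will lack AglQ, however unimportant the methionine side chain is.

The Met1Ala result therefore cannot identify a functional residue. Run an anti-GFP western blot alongside the mass spectrometry, expecting no full-length fusion for Met1Ala. The same blot will show whether Thr38Leu is present but inactive or is depleted, as might happen if it misfolds.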